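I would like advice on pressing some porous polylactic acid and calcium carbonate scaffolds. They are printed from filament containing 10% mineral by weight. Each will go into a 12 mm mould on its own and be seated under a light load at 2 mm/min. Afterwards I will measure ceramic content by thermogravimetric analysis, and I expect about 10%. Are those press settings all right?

Most people would seat them slowly, just as you propose, and here that is correct. Low speed costs you ceramic when a concentrated slurry has to be forced into the pores, a job that calls for 100–200 mm/min. Your mineral is already inside the filament and no slurry goes into the mould, so a slow stroke cannot reduce the amount present.

Keep the seating load below yield to preserve the shape, press at 2 mm/min, and carry on with the thermogravimetric measurement.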